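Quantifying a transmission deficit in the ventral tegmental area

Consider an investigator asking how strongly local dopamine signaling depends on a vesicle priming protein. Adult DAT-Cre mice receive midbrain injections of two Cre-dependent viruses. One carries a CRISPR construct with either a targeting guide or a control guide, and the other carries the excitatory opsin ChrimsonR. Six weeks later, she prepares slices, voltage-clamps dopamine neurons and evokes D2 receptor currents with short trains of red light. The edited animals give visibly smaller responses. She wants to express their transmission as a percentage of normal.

Divide the mean amplitude in edited mice by the mean amplitude in controls, and report that ratio with a confidence interval.

This calculation needs more care when the currents are evoked electrically. An electrode activates nearby norepinephrine axons, whose transmitter also acts on D2 receptors. A deletion confined to dopamine neurons leaves that input intact, so a small part of the control response can become about half of the mutant response. In such experiments, both groups are compared in the α2 agonist UK14,304, and idazoxan is used to confirm reversal.

In the present case, the stimulus is light, and DAT-Cre restricts the injected opsin to dopamine neurons. Norepinephrine axons are not recruited, so the additional drugs are unnecessary. The ordinary procedure applies.

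1. Block AMPA, NMDA, GABA-A and GABA-B receptors to isolate the D2 current. Take one cell from each slice, and allow at least five minutes after break-in.
2. Deliver one light train each minute, keeping intensity, pulse number and frequency identical between groups. Verify that the light drives firing equally well in both.
3. Take the mean of three stable peaks from each cell.
4. Establish that sulpiride abolishes the response and, separately, that tetrodotoxin does. These tests show dependence on D2 receptors and action potentials.
5. Compare currents produced by 1 and 10 µM dopamine, divided by cell capacitance, so that reduced responsiveness is not mistaken for reduced release.
6. Average cells within each animal and animals within each group. Compute 100 × edited mean / control mean, and resample animals to obtain a bootstrap interval.

The resulting percentage describes D2 transmission, which is not necessarily proportional to the amount of dopamine released. Nor does a surviving current establish that release can proceed without the priming protein, since some neurons may escape editing and others may retain protein made earlier.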